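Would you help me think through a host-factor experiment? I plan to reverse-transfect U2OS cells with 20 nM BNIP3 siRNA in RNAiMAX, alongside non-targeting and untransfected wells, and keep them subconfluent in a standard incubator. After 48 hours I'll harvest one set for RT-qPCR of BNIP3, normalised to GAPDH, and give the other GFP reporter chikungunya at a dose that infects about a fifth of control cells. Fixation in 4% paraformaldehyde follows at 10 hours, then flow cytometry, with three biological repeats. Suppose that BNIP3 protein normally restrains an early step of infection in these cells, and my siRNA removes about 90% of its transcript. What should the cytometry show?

Your cells will take up siRNA as they attach, lose most of their BNIP3 transcript over roughly the first day, and spend the second day making little new protein. The virus meets whatever protein remains, so I would ask whether qPCR overstates the depletion. For most of it to persist, BNIP3 would need a half-life of days in cells that were barely dividing. In fact, it is actively turned over by proteasomal and lysosomal routes, and subconfluent U2OS cells will also dilute it through roughly one or two divisions. It should be substantially depleted by 48 hours. An immunoblot would document that, but I would not expect it to change the prediction.

The cells' oxygen supply is also relevant, because hypoxia induces both BNIP3 and GAPDH. It would take sustained hypoxia to rebuild the protein or appreciably shift your normaliser, and subconfluent cultures under an ordinary depth of medium are unlikely to experience it. Brief transfers will not cause it either. Basal BNIP3 may be modest, but on your premise it is enough to restrain infection, and silencing will persist through the next ten hours. That interval allows entry, replication and GFP accumulation, with the signal coming mostly from the first round of infection, and GFP remains readable after paraformaldehyde fixation.

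You should see a higher percentage of GFP-positive cells after BNIP3 knockdown, with non-targeting and untransfected wells both near 20%. The size depends on how strong the restriction is. As a rough illustration, doubling the successful infection events per cell would raise 20% to about 36%, so your dose leaves ample room to see an increase. Positive cells may also be somewhat brighter if replication starts sooner, but their intensity need not change. Use the percentage positive relative to the non-targeting wells as your main readout.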